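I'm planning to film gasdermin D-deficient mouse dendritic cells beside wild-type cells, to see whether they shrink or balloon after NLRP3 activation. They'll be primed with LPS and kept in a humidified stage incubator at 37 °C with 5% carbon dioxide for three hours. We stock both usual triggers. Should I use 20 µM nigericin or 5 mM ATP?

Deterioration on the microscope is the familiar worry, but your incubator covers temperature, pH and evaporation.

The choice turns on whether either trigger can change the readout independently of the death programme, since a stimulus can mask its own result. High-dose peroxide does this to luciferase sensors of DNA damage: it causes the damage but suppresses the light, possibly through oxidation.

In gasdermin D-deficient macrophages, nigericin can similarly mask apoptosis, swelling cells whose apoptotic caspases are active, probably osmotically. You might therefore overcount lysis. The macrophage evidence is mixed, and for dendritic cells this is only a suspicion.

Start with 5 mM ATP. It causes some blebbing itself, so include NLRP3-inhibited cells and ignore transient changes. Film every few minutes with a caspase-3/7 reporter and 0.1 µg/mL propidium iodide. Because pyroptosis can also light the reporter, require shrinkage and clearly earlier reporter onset before calling apoptosis. In the first run, add nigericin wells and blot for cleaved caspase-3 and caspase-8. Strong cleavage in ballooned knockouts would tell you to reserve nigericin for biochemistry.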